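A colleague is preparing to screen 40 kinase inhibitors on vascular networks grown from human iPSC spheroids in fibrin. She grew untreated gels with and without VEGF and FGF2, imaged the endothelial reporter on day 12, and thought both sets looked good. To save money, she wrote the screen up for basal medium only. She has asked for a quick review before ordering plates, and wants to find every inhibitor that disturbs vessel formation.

Test all 40 inhibitors in two media, one basal and one containing 50 ng/mL VEGF plus 20 ng/mL FGF2, from day 2 to day 12.

Her untreated gels show that the supplements are dispensable for making a network, but say nothing about drug responses. With the factors, cells sprout outward early. Without them, vessels first assemble inside the spheroids. Both routes yield much the same amount of network, yet a compound can abolish vessels in one medium and spare them in the other. Her cheaper plan would lose hits that appear only with supplements.

Each plate should carry both media, each with its own vehicle wells. She should compare treated gels with the matching vehicle, set separate thresholds from each medium's control variability, and keep hits from either. Sheets and rounded cells need their own scores because they also fluoresce.

Evidence for this design comes from few compounds in one line, so she should first check around day 6 that supplements increase sprouting in hers, and pilot 20 µM DAPT as a medium-dependent control.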